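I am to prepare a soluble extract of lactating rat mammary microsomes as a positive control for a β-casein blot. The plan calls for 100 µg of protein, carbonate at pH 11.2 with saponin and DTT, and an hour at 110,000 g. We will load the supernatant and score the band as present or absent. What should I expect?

This separates contents from their container, and such separations can leave some contents to be counted as part of the container. Carbonate does that in casein-filled organelles. A little luminal β-casein stays with the membranes and can even float with them. To assess membrane association, I would need saponin in the pH 7.4 micelle-dissociating buffer, which clears β-casein while leaving bound αs1-casein.

But the residue misleads only if I interpret the pellet or need complete recovery. I need a visible band from the supernatant, and a minor share left behind cannot erase that when most is released. I expect a clear β-casein band, and I'll run the carbonate extraction as written.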